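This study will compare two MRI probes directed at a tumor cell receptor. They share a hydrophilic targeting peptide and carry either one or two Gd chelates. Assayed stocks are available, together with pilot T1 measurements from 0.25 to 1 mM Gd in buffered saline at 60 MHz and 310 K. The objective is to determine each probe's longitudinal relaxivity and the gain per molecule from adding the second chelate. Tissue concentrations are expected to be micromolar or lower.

A slope through the pilot data could overstate dilute relaxivity, because peptide conjugates can self-associate and tumble more slowly when concentrated. Not all do, so both probes will be measured at eight concentrations spanning 0.02–2.5 mM Gd, with replicated blanks and dilute samples.

We will calculate r1 = [1/T1(sample) − 1/T1(buffer)]/c for each tube, using seconds and mM, and plot it against log concentration. Only a flat plot will justify one relaxivity. Otherwise, we will report the curve and compare dilute plateaus multiplied by Gd count. Without a plateau, the lowest reliable value will be a probable upper bound.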